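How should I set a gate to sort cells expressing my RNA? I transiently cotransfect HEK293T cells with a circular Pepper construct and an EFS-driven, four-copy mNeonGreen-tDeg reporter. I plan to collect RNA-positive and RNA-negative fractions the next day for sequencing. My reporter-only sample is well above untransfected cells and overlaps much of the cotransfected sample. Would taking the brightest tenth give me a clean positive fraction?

The bright reporter-only sample under EFS is the thing to fix before you sort. Although EFS is considered moderate, it can apparently make tDeg protein faster than these cells degrade it. Your brightest tenth could therefore be enriched for cells that took up lots of reporter plasmid, and the sequencing would partly compare plasmid loads.

Expect only about twofold activation with EFS. UbC usually makes a better starting point, at around tenfold. The weaker miniCMV also leaves controls nearly dark, but yields less signal and around sixfold activation. The evidence for these figures is narrow, and overloaded degradation is an inference, so run a pilot.

1. Build UbC and miniCMV versions of the reporter.
2. Transfect each with and without Pepper, keeping aptamer expression comparable.
3. At the planned sorting time, calculate mean green with Pepper divided by mean green without it, noting any autofluorescence subtraction.
4. Select the best ratio that combines a nearly dark control with enough signal to sort.

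Then draw your positive gate above that construct's reporter-only population. Reducing the EFS plasmid dose might help too, but needs the same test.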